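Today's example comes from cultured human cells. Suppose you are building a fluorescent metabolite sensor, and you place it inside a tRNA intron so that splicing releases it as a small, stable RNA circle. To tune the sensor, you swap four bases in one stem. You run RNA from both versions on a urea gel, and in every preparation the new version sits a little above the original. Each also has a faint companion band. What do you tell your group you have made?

Tell them that the new version migrates more slowly and the cause is undetermined. Small circles can stay partly folded in urea, so a few substitutions can slow one without adding a nucleotide. Even a doublet can yield a single junction sequence. Shape and base modification are the leading explanations, although neither is proven. To test the boundaries, reverse transcribe both RNAs, amplify with outward-facing primers, sequence several clones of each, and align the junctions to their precursors. Until you have those sequences, leave altered cleavage out of your account.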